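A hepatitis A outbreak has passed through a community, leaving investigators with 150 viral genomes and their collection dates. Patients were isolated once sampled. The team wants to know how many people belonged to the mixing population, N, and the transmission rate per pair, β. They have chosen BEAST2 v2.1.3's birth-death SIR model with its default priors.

Taken straight, the output could overstate N around fivefold and understate β around tenfold.

With S susceptible and I infectious people, infections occur at rate βSI. Initially S ≈ N, so early branching constrains only βN. This explains the trade-off, though not its direction. Later, depletion slows branching, so tree shape carries information about N.

Therefore, simulate trees across candidate values and favor those matching the observed tree under a shape kernel. This approximate Bayesian computation typically improves N and β, but BEAST2 estimates removal and sampling better. Results differ among laboratories, so verify both on simulated outbreaks.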